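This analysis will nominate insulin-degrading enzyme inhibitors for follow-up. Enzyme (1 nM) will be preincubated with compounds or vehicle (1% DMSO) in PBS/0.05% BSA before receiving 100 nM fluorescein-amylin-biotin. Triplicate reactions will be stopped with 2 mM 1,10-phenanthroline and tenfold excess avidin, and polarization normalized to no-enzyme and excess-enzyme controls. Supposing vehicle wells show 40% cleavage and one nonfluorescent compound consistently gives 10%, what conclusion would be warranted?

Let's start with what the signal means. Intact peptide ties fluorescein to bulky avidin and gives high polarization, while cleavage frees a rapidly tumbling fragment. Going from 40% to 10% cleavage means 75% less product. If we allow for substrate depletion with first-order kinetics, we compare −ln(0.90), or 0.105, with −ln(0.60), or 0.511, and find about 21% of the activity remaining.

Could DMSO blur that reading? It can alter viscosity, fluorescence and enzyme activity, but at 1% the viscosity change is only roughly a few percent, which is tiny beside the effect of attaching avidin. We also have the same solvent in the compound and vehicle wells. We would need a difference spanning 30% of the whole assay window, and matched DMSO cannot reasonably supply it.

Could the compound itself raise polarization? We know it is nonfluorescent, which removes the most obvious route. Simple absorption dims both polarization channels and largely cancels in the ratio, while blocking biotin binding would lower polarization and look like extra cleavage. Heavy precipitation could scatter light, and colloidal aggregates could inhibit nonspecifically, but 100 nM fluorescein gives a strong signal and 0.05% BSA helps protect the enzyme from aggregates. Nothing here makes either explanation likelier than ordinary inhibition.

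We can therefore nominate the compound as an inhibitor of insulin-degrading enzyme's cleavage of this labelled amylin, with about 75% less cleavage, or roughly 80% lower rate, at the concentration tested. We would follow it with a concentration series and an independent assay using unlabelled peptide. Potency, mechanism, selectivity and activity against other substrates such as insulin remain questions for that follow-up.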